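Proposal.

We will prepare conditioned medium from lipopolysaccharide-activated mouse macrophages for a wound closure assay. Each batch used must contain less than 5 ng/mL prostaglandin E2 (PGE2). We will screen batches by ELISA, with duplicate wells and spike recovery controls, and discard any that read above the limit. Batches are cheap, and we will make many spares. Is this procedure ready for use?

Review. This takes an antibody signal from a complex mixture as the amount of one compound, and any additional contributors would raise the figure. In activated macrophage supernatants, PGE2 ELISAs can indeed read higher than mass spectrometry, probably because other cyclooxygenase products bind. Laboratories disagree about this, so anyone needing the exact concentration should check it.

The inflation may well occur here, but to spoil this screen it would have to let an unacceptable batch through. An overestimate cannot do that, since a batch reading below 5 ng/mL would simply contain even less. At worst, you will discard a usable batch, and you have spares.

Go ahead as written. Run the ELISA with its planned controls, and record the accepted batches as below the limit.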